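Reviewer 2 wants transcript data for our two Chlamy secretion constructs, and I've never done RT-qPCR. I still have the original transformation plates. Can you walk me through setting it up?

Go back to those plates and screen about 160 random colonies per construct with your secretion assay. Expression varies so much with insertion site that one or two clones can't tell you how the constructs compare, but pooling mostly non-expressers can bury differences in qPCR background. That isn't a problem in every lab, so check your fraction expressing. If most express for both constructs, make three separate pools of 50 to 100 random colonies each. Otherwise, retest the top five per construct and extract them separately. If the plates have dried out or lost their best colonies to picking, retransform. If the paper rests on particular clones, also run three cultures of each, since those explain your published protein levels.

- Grow the pools or clones and the untransformed parent side by side under your secretion assay conditions. At about 2 million cells/mL, pellet 10 mL and freeze in liquid nitrogen. Save the medium so you can measure protein from the same cultures.
- Extract with TRIzol or a plant RNA kit, then treat with DNase. Look for an A260/280 near 2.0 and intact rRNA bands.
- Reverse transcribe 1 µg per sample with oligo(dT) and random hexamers, using an enzyme that works at 50 to 55 °C because the RNA is GC-rich. Prepare matching no-RT controls.
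- Design two primer pairs giving 80 to 150 bp products in the coding region both constructs share, spanning an intron if possible. Use published primers for two reference genes, such as CBLP and RPL13.
- Test them on a five-point cDNA dilution series, and keep pairs with 90 to 110% efficiency and one melt peak. If amplification is poor, try 3% DMSO.
- Run triplicate 10 µL SYBR reactions with 300 nM primers and 2 µL of tenfold-diluted cDNA. Typical cycling is 40 rounds of 95 °C for 15 seconds and 60 °C for 60 seconds. Water and parent controls should lack transgene signal, and no-RT controls should trail by at least five cycles.

Subtract the mean reference Cq from the transgene Cq, and run statistics on these ΔCq values with each pool or clone as one replicate. Plot fold changes as 2^(-ΔΔCq), showing individual replicates. Report selected clones as top secretors, alongside the fraction expressing and unselected pool secretion, since screening misses clones that make only RNA. Similar RNA with different secreted protein points to translation, secretion or protein stability, but flat RNA in unscreened pools alone doesn't establish that. Use the MIQE checklist when writing the methods.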